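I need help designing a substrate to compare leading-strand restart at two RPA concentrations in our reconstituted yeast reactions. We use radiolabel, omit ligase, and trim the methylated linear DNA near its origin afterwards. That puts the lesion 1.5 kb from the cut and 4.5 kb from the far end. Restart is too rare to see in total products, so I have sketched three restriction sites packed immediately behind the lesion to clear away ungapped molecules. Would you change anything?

Lagging-strand daughters can escape cutting 20 nucleotides beyond a lesion, while re-priming gaps can stretch past 85. Spread your sites across that interval. At each RPA concentration, digest full-length DNA with DpnI plus one, two or three enzymes, nearest first. Resolve it natively, then under denaturing conditions, because downstream cleavage cannot tell the daughters apart. Take the shortest window that clears Okazaki fragments in both conditions yet keeps the 1.5 kb and nearly 4.5 kb strands. This check matters because the spacing comes from one system. Report both signals as lower bounds.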